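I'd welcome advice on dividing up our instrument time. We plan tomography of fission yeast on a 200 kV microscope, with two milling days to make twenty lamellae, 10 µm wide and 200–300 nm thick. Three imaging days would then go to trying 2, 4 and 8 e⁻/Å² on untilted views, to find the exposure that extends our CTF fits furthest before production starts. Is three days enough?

Those three days all vary the amount of signal, while every image remains a projection through a deep object. Better counting statistics help when noise hides the detail. They do little when the near and far parts of the object give mismatched patterns that erase one another's detail.

In a lamella, those parts sit at different defocus values, which probably blurs away the outer Thon rings. At 300 kV with an energy filter, raising the dose across about 1–9 e⁻/Å² improves the confidence score of untilted images, but fitted resolution stays roughly constant and tracks local thickness. For your yeast at 200 kV this is only a suspicion. If it holds, your winning exposure could simply be whichever landed on the thinnest lamellae.

I would book one pilot day and keep a milling day for afterwards. Include some lamellae at or below 180 nm, as a trial target. Spread the three doses across thin and thick areas, image perpendicular to the lamella, and then collect a tomogram at each site to measure its thickness. Plot fitted resolution against thickness for each dose, keeping the scores apart. If your system behaves the same way, the three curves should nearly coincide. In that case, read off the thickness you need and trade the two spare imaging days for time milling down to it.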